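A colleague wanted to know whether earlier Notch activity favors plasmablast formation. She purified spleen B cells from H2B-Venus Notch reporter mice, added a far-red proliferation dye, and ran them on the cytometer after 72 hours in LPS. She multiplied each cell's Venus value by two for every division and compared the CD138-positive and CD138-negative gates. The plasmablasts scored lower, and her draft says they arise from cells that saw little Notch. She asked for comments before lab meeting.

The conclusion does not follow, because the calculation treats Venus as a faithful record that only division can reduce. At matched division number, more differentiated B cells are more often dim, even though Notch-dependent marginal zone cells readily form plasmablasts. Differentiation may remove the protein, although that is unproven. Alternatively, the founders may already have been dim. Roughly half of marginal zone cells are, while retaining high Hes1 and showing more Irf4 and Blimp1. A mixed culture cannot distinguish these explanations.

With her existing files, she should plot the Venus-low percentage against CD138 level inside each dye peak. The most useful new experiment is to split fresh marginal zone cells at the valley between their Venus peaks, assay Hes1 and Dtx1 in both fractions, and stimulate them separately. She should compare background-subtracted fluorescence after n divisions with F0/2^n, where F0 is the starting value, omitting generations predicted to reach background. Lower readings suggest additional loss, and higher ones suggest new synthesis.

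For now, the draft should say only that plasmablasts contain less reporter.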